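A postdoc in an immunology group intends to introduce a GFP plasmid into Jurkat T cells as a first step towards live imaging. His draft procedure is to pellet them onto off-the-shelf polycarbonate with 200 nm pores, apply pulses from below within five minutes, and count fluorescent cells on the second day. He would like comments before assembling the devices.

First coat PVP-treated membranes with about 12 nm of alumina, using atomic layer deposition at 90 °C. In INS-1 beta cells pulsed shortly after spinning, this turns very poor plasmid delivery into far better delivery, which neither centrifugation alone nor fibronectin achieves. The benefit is unproven for Jurkat cells, so check it by measuring YOYO-1-labelled plasmid on a flow cytometer immediately after pulsing, including his stock membrane and an unpulsed control. Confirm expression and cell counts at 48 hours. He should make alumina his starting surface.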